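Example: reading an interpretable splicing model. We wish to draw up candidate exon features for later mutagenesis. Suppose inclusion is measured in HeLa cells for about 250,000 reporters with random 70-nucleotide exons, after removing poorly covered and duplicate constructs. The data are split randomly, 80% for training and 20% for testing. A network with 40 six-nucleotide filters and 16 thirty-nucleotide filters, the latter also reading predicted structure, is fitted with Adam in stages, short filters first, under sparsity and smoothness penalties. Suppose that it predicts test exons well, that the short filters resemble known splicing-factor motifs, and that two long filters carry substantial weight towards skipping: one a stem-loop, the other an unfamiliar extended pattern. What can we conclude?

Good performance on held-out exons is informative only if those exons are new to the model. With natural sequences, a random split can place close relatives on both sides. Here the exons are independently randomised 70-mers and duplicates have been removed, so the roughly 50,000 test exons provide a fair test. The recovery of familiar splicing-factor motifs adds confidence that the network has learned relevant biology.

We might still wonder whether the unfamiliar long filter merely summarises several short motifs or a bias in base composition. The fitting procedure makes a purely redundant filter less likely, because the short filters had the first opportunity to explain the data and the sparsity penalty discourages weights that add little. It does not guarantee a unique description, and another training run might divide the signal differently. That would matter if we were claiming a mechanism, but our aim is to choose features to mutate, and the mutations will test this very point.

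We can conclude that the model has learned features that predict inclusion in this HeLa reporter, and that both long filters belong on the candidate list as possible promoters of skipping, alongside the known motifs. For the stem-loop, we should disrupt the pairing and then restore it with compensatory changes. For the extended pattern, we should remove it from high-scoring exons and introduce it into well-included ones, preserving known short motifs as far as possible.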